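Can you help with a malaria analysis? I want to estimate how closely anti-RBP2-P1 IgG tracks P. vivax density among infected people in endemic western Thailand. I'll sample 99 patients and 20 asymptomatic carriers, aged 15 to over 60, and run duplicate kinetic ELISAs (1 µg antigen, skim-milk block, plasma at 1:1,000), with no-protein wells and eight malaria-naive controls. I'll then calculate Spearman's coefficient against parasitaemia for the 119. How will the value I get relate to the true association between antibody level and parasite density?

Your coefficient should be a reasonable estimate of how closely antibody level tracks parasite density in a group like the one you sample, mostly patients with some carriers. Measurement error will probably pull it slightly towards zero, and its 95% confidence interval will extend roughly 0.15 to 0.18 either side for a weak or moderate correlation.

Age deserves a thought, because older people may have accumulated both more antibody and better parasite control. To contribute much, though, it must be strongly related to both. Its contribution is approximately the product of the two correlations, so illustrative values of +0.3 with IgG and −0.3 with density would supply only about −0.09, which is within your sampling uncertainty. Strong age gradients are less likely here because you exclude young children, and transmission in western Thailand is low and patchy. Exposure depends heavily on where people live and work, making age a loose guide to it.

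More fundamentally, you are asking how well one measurement tracks the other. If accumulated exposure gives some people both high IgG and low density, those people really do have both, and that is part of the association you want to describe. Shared exposure would become a serious issue for a claim that this particular antibody lowers parasitaemia, which is a different question.

The assay suits your purpose. Kinetic readings and duplicates limit measurement error, no-protein wells reveal nonspecific binding, and the naive controls define background. Spearman's coefficient needs only the correct ordering of samples, so skewed densities and a nonlinear but monotonic ELISA response cause no difficulty.

Calculate it for the 119 as planned, and report it with its confidence interval and a scatterplot marking patients and carriers. A negative value would mean that people with more anti-RBP2-P1 IgG tend to carry fewer parasites.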